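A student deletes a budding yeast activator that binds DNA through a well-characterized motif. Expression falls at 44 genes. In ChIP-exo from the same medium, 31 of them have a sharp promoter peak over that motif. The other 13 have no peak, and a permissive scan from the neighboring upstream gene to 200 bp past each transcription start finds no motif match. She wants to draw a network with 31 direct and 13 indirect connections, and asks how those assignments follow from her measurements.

A ChIP peak appears only when a protein occupies DNA and that complex is successfully crosslinked, captured by an antibody and sequenced. Ignoring background, we can therefore write:

P(peak) = P(occupied) × P(detected | occupied).

Let p be the probability that a responsive gene's promoter is occupied, judged before looking at ChIP, and let s be the probability of detecting an occupied promoter.

First, count the ways to get no peak. The promoter may be empty, with probability 1 − p, or occupied and undetected, with probability p(1 − s).

Second, take the share belonging to the latter route:

P(occupied | no peak) = p(1 − s)/(1 − ps).

Third, ask when that share is large. It requires both imperfect detection and an appreciable p. Detection can be poor near start sites for some factors and in closed chromatin for others, and p is appreciable when a dependent gene carries a proximal motif. Such a gene would remain a candidate direct target until tested without crosslinking or antibodies.

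Third-party estimates of s are unnecessary here, because the next step is to insert what the student knows about sequence. This activator binds through its motif, and none of the 13 promoters contains one, even with a permissive search extending beyond the start site. Thus p is small. The expression above can never exceed p, so the chance of hidden occupancy stays small however insensitive the ChIP is. There is no candidate site to mutate or footprint.

Finally, consider the positives. The other 31 genes combine dependence on the activator, a motif and a sharp peak at that motif. Their signal is not the diffuse enrichment often seen inside highly transcribed genes.

The ordinary overlap of expression and peaks gives the right reading. She should draw the network as proposed, with 31 likely direct and 13 likely indirect targets.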